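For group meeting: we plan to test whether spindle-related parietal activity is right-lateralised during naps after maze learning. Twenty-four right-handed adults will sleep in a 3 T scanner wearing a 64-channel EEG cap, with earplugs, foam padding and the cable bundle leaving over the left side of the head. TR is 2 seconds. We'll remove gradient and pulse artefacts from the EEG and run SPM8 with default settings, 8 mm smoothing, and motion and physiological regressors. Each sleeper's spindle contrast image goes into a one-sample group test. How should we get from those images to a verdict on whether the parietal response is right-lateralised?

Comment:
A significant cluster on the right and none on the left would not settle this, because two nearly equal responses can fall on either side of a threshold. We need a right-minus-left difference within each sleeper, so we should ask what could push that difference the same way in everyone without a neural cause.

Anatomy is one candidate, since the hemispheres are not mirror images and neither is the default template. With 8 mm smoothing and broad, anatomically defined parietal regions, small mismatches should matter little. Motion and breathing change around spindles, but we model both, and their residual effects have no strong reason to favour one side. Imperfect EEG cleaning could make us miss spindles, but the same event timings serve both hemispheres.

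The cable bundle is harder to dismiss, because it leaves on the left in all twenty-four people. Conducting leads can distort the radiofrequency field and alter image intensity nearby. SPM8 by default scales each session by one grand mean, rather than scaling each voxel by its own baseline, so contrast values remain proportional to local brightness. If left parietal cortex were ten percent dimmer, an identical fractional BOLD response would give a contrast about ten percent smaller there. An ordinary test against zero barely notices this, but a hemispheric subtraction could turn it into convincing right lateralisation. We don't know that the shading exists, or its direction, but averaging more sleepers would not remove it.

Would dimmed cortex even be in the contrast images? By default SPM keeps only voxels above 80% of the global mean in every volume, and the group test keeps only those present in everyone. A dark patch in one sleeper could therefore remove part of left parietal cortex, and the hole would look like inactivity. Dividing by baseline cannot recover a response that was never estimated, and trimming the right side to match might leave us testing only the fringes of the region.

We will first overlay the individual and group masks on the anatomy, calculate how much of each parietal region is included, and compare any holes with the mean images and cable route. If excluded cortex still has signal, we will refit with a lower intensity threshold and an explicit brain mask, then confirm coverage. Only then will we express responses as percent signal change and test the twenty-four right-minus-left differences in homologous regions. A reliably positive difference will support right lateralisation. If usable left-sided signal cannot be recovered, we will report the comparison as not assessable.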